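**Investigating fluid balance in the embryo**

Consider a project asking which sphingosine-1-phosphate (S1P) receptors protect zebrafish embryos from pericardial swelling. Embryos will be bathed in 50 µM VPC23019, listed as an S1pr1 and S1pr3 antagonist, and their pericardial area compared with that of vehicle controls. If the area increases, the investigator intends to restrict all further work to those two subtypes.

That shortlist could leave out the responsible receptor. At 50 µM in zebrafish embryos, VPC23019 appears to rescue the overexpression phenotypes of S1pr2 and S1pr5a as well as those of S1pr1 and S1pr3a. It is therefore a reasonable first choice for broadly reducing S1P signaling, but a poor basis for excluding subtypes. Why it departs from its mammalian label is unknown, and its reach may differ when swelling is the readout.

A second antagonist will not settle the matter. The nominal S1pr3 blocker TY52156, for example, rescues only S1pr1 among those four at 100 µM.

Attribution requires verified knockouts. Measure pericardial area in each knockout and its controls, using vehicle and three or four concentrations from 1 to 100 µM. When the drug mimics a knockout and causes no further change in it, work at the lowest effective concentration. Further swelling suggests additional targets or incomplete editing. Keep S1pr2 and S1pr5a among the candidates until genetics removes them.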